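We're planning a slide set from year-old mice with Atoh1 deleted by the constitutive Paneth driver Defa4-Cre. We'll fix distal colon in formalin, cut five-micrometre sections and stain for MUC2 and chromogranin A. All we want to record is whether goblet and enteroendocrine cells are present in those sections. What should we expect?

Formalin preserves the overlying mucus poorly, but you are scoring cells, so that won't matter.

Using a cell-specific driver late in life does raise a question, because a marker can affect unexpected populations outside the conditions where it was characterised. A supposedly neuronal promoter, for instance, can also label sensory hair cells in the newborn gerbil ear. To mislead you, though, the extra cells must be among those you're asking about.

Your mice may well have lost goblet and enteroendocrine cells as well as Paneth cells in the small intestine, so an ileal study would need validation at this age. But the cross keeps its regional restriction, and you are examining only colon. Expect both cell types to be present, and stain as planned.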